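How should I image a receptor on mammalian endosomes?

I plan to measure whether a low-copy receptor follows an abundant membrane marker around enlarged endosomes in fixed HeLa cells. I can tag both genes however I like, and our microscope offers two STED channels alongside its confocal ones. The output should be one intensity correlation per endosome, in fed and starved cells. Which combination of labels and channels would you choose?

Start with HaloTag and STED for the marker and confocal GFP for the receptor, then correlate along each outline at confocal resolution, reporting receptor intensity too. In Hansenula polymorpha, scarce Atg30 is faint and sparse in STED even with HaloTag, and noise can make abundance changes resemble colocalisation changes.

Whether this carries over to your cells isn't established. Before relying on receptor STED, image the same fixed cells twice at your lowest expression and compare profiles. If they don't repeat, they are too noisy to correlate, so stay with confocal GFP.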